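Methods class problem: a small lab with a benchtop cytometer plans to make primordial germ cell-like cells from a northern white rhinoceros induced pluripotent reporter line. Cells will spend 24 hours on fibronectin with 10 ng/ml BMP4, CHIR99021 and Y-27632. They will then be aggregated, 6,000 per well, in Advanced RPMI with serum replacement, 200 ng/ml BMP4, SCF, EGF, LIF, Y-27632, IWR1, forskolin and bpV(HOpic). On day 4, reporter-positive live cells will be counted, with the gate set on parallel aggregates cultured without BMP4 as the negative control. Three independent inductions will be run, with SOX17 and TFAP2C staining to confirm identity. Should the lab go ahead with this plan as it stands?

Most of your plan holds up. Three independent inductions will show how variable the yield is, counting live cells limits artefacts from dying ones, and a benchtop cytometer is sufficient if it has the right channel for your reporter. A reporter alone could mislead you about identity, but SOX17 together with TFAP2C helps distinguish germ cell-like cells from endoderm or cells that have remained pluripotent.

The harder question is whether your negative control will be negative. Leaving BMP4 out of the aggregates works when the cells have not yet received an inducing signal and cannot supply one themselves. Your cells will already have spent 24 hours in BMP4 with a WNT agonist. That treatment could start specification in some cells, and it can also produce mesoderm-like or amnion-like cells that make their own BMPs. Packed into an aggregate of 6,000 cells, with the survival factors still present, they could sustain induction without any added BMP4. Omitting BMP4 from both stages would remove the initial exposure, but would still leave endogenous signalling possible. I cannot say how strongly this rhinoceros line will respond, but nothing in the plan establishes that it needs the added dose.

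This matters because you are using those aggregates to define background. If they contain real reporter-positive cells, a gate drawn to exclude them will also exclude real positives in your induced samples. A successful induction could then look weak or absent. Repeating it three times would repeat the bias, and staining to confirm identity would not correct the count.

I would change the gating control before going ahead, because the present one carries a real risk of undercounting. Set the gate on the parental line without the reporter, taken through the same induction so that its autofluorescence matches. Keep the aggregates without BMP4 as an experimental comparison, whose positive fraction you measure with that gate.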